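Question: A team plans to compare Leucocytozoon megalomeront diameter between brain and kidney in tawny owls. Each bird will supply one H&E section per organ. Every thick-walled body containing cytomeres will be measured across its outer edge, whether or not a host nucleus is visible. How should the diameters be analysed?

Model answer: The analysis assumes that each outline encloses one object of one kind. Where unrelated structures look alike, measurements mix them, as when clumps in virus-infected bacterial cultures are measured as biofilm despite lacking its matrix.

Here, a vessel packed with ordinary meronts, each usually under 50 µm, can resemble one 300 µm megalomeront. An apparent organ difference might therefore reflect clusters, whose frequency is unknown.

Classify before comparing. Stain adjacent sections for smooth muscle actin, and seek a cellular lining, luminal erythrocytes and vascular branches. Where these agree, report the diameter separately as a cluster measurement. Search further levels for one enlarged host cell with a central body, and compare only those confirmed megalomeronts, with bird as the replicate. List the remainder as undetermined.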